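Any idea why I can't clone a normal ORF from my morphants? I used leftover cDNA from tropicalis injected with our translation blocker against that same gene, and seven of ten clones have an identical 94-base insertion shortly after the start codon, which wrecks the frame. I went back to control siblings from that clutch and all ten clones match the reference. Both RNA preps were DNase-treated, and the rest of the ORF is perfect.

Your translation blocker is probably also disrupting splicing, and the 94 bases are intron sequence. Morpholinos bind pre-mRNA too, so when the start codon lies near the end of an exon, the oligo can obstruct the neighbouring splice donor. An identical insert in seven clones, absent from siblings, argues against a cloning error, and the otherwise correctly spliced ORF argues against genomic contamination.

The quickest test is to align the insert and the oligo to the genomic sequence on Xenbase and see whether the insertion falls at an exon junction. Check the oligo by eye, since a search can miss a target split between two exons, and even half of it pairing beside a splice site can sometimes interfere. There are three possibilities worth considering for the insert:

1. If it matches the first 94 bases of a longer intron, splicing has moved to a cryptic donor. This is my bet, and you should find a donor-like site immediately after the matching stretch.

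2. If it matches an entire 94-base intron, you have simple intron retention.

3. If it matches sequence deeper in the intron or at its far end, a cryptic exon or alternative acceptor is being used. This could also be a rare natural isoform that is normally destroyed by nonsense-mediated decay, which needs translation and so could be prevented by your blocker.

To confirm it, run RT-PCR with primers in the flanking exons, aiming for a normal product of about 200 bp on a 2% gel. Compare uninjected, control morpholino and two doses in a fresh clutch, with no-RT lanes. Expect a band 94 bp larger that increases with dose and appears after zygotic transcription begins. That will also estimate the proportion better than ten clones can.

For the ORF, just use one of your verified control clones. If it's for rescue, remove the native 5′ UTR and make silent changes in any remaining morpholino site.

The knockdown may be perfectly good, since an early frameshift should also reduce protein, but check for a downstream in-frame start that could yield a truncated product, and report the splicing effect when you describe the oligo.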